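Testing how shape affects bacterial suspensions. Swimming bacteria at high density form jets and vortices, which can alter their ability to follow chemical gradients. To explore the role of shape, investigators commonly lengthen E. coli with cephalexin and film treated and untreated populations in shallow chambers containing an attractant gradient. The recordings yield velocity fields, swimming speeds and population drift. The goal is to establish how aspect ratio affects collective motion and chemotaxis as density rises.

Begin by separating length from adhesion. Doubling length with cephalexin can sharply increase autoaggregation mediated by Antigen 43, the product of flu. How much this distorts flow and drift, and in which direction, is unsettled. Adhesion depends on encounters, so it escapes dilute swimming controls and survives normalization.

1. Assess clumping in both populations by settling or microscopy, using the maximum density and duration of the experiment. Genetically elongated cells need this test too.
2. Where Antigen 43 is responsible, adopt Δflu for both lengths. Dispersed strains need no deletion, and other strains may clump through other adhesins.
3. Establish that the untreated mutant resembles its parent in collective motion and chemotaxis, and that the elongated mutant swims normally and stays dispersed.
4. Cover volume fractions of about 0.0005 to 0.1 at several chamber heights. Verify the gradient with dye, and measure density in the imaged region, since cells migrate.
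5. From the Fourier-transformed velocity field ṽ(q), obtain E(q) = q⟨|ṽ(q)|²⟩/(A⟨v²⟩), where A is the imaged area. The high-density peak q* defines vortex size, π/q*. Collective amplitude is E(q*) less its dilute value.
6. Determine swimming speed v₀ at every density, as it can double. In differential dynamic microscopy of long cells, read only the low-q plateau, because higher q underestimates speed.
7. Divide drift by motile fraction and v₀². Scale this coefficient to each length's dilute value, since isolated long cells already chemotax better.
8. Plot the scaled coefficient against amplitude. A shared curve suggests that length acts through collective flow.

At matched volume fraction, expect dispersed long cells to show weaker collective motion in chambers a few tens of micrometres deep, and little difference under tight confinement. Chemotaxis tends to peak near a volume fraction of 0.01 and then fall steeply. These expectations have a narrow basis and may fail for long filaments or surface swarms.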